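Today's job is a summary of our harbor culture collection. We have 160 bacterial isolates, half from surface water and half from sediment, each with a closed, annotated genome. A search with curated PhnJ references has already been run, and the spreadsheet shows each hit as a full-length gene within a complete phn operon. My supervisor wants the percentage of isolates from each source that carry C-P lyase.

A hasty phnJ percentage can overstate the pathway about tenfold, and even point to the wrong habitat, when it comes from short metagenomic reads. Fragments of 30–40 amino acids from other proteins can apparently pass as hits, however good the references and cutoffs are. With data like that, I would count phnI and phnM too and require matching abundance, taxonomy and trend.

What I have, however, is closed genomes. Every hit is a whole gene, and the required partners sit beside it in the same organism. There are no fragments of uncertain origin, so counting each subunit separately would only repeat what the spreadsheet already shows. The usual marker count is right here.

I will score each isolate once as positive or negative, regardless of copy number. For each source, I will divide the positives by 80 and multiply by 100, and give the raw counts alongside. No correction for gene length or sequencing depth is needed. My summary will say that these figures describe the genetic potential of our cultured isolates, which may differ from the harbor community as a whole.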